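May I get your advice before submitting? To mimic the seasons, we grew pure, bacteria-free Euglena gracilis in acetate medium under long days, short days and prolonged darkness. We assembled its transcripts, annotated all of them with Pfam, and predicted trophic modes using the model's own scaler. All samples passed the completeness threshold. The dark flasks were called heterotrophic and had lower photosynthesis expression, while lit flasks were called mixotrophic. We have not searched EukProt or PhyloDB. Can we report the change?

A hasty verdict of "unresolved until tried with two databases" would blame a step your analysis never contained. That caution belongs to environmental samples, where reference matches decide which transcripts count as a given species. There, an incomplete reference can make expressed genes vanish from a profile and reverse its label. Your flasks contained only Euglena, and you annotated the whole assembly, so no species reference filtered your transcripts.

Go ahead and report the predicted change. Give the call for every flask, along with its number of expressed Pfams, and state the model version, feature set and scaling. Beside the calls, plot summed transcripts per million for photosynthesis, carbon fixation and the catabolic pathways under each light regime. Lower photosynthesis expression in darkness fits the labels, as does this organism's known ability to live on acetate.

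Word the conclusion as a prediction from expression under your culture conditions. If you also want to say how much carbon came from acetate, you will need to measure its uptake.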